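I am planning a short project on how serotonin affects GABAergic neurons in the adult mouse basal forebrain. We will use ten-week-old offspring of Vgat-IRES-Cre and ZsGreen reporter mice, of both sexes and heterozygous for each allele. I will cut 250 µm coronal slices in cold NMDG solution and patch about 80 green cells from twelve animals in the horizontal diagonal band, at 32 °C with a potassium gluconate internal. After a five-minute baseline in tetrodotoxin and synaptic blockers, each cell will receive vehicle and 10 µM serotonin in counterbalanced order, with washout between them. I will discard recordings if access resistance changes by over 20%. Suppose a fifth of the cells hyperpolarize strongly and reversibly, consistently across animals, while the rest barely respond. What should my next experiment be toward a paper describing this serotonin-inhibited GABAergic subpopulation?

A strong, reversible hyperpolarization in tetrodotoxin and synaptic blockers is very likely a direct action on the recorded cell. Counterbalanced vehicle and your access criterion make drift or perfusion artefacts poor explanations, and consistency across animals argues against a few bad slices. Some quiet cells might carry excitatory serotonin receptors that mask an inhibitory current, so I would not call them receptor-negative, but that would not undo the response in your roughly sixteen inhibited cells.

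What does green tell you about those sixteen? The reporter switches on permanently once Cre has been expressed, so brief or weak Vgat expression can label a cell as brightly as lifelong, strong expression. That matters in the horizontal diagonal band, where GABAergic neurons are intermingled with cholinergic neurons, many of which express Vgat and can release GABA alongside acetylcholine. Your cross can therefore label cholinergic cells while working exactly as designed, and heterozygosity does not prevent it, though labs report mixed results on how often this happens.

Serotonin can also hyperpolarize basal forebrain cholinergic neurons through 5-HT1A receptors and potassium channels. A cholinergic minority among your green cells, perhaps enriched because large somata are inviting to patch, would give just the split you describe in every animal. Antagonists, reversal potentials and projection tracing could then all yield clean results while you described a familiar cholinergic response as a new GABAergic subpopulation. Firing properties would offer a hint, but would not settle identity.

I think this explanation is at least as plausible as a distinct noncholinergic group, although the proportion alone cannot decide it. Your next experiment should be to repeat the serotonin test with biocytin in the pipette and stain the recovered responders and nonresponders for choline acetyltransferase. Keep recordings short, since dialysis can weaken staining and create false negatives. As you have not started, you can build this into the planned recordings. If responders are mostly positive, the finding concerns cholinergic neurons with a history of Vgat expression. If they are convincingly negative, you have good grounds for the paper you intended.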